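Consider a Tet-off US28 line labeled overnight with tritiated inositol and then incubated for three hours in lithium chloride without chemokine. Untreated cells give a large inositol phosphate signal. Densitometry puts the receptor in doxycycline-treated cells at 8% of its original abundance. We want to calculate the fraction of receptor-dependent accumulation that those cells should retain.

Predict about half, using a saturating response. Each receptor activates Gq spontaneously, but all share finite downstream capacity, which probably explains why output flattens and proportional scaling fails.

Model background-subtracted output as AR/(R + K), where A is the plateau, R is relative expression, and K is the expression giving half that plateau. Dividing by untreated output, A/(1 + K), gives S = R(1 + K)/(R + K).

With K = 0.1 and R = 0.08, S is 0.49. This K is provisional, so fit yours from a doxycycline titration, checking low expression carefully.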